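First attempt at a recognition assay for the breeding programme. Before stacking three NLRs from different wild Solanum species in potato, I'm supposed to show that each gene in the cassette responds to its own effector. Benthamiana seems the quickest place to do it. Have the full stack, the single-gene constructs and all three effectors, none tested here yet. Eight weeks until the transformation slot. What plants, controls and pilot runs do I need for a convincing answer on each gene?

Benthamiana is a good choice, and eight weeks is enough. The convincing result is that each effector triggers cell death with its own NLR and with the full stack, while each component alone stays quiet.

Sow wild-type plants now and weekly afterwards, about 20 per batch, at 22 to 24 °C. They take four to five weeks, so borrow some for the pilot if possible. If your NLRs may need NRC helpers, also sow some nrc2/3/4 knockouts and request donor-species NRC clones as a backup. Meanwhile, sequence the plasmids and check that the stack is intact in Agrobacterium, since similar NLRs can recombine. Effectors should normally lack their signal peptides.

You will need these treatments:

- Each single NLR with each of the three effectors tests specificity.
- The stack with each effector separately tests each gene in the cassette.
- Each NLR, the stack and each effector, paired with empty vector, reveal autoactivity or recognition by benthamiana itself.
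- Empty vector alone and a known positive, such as R3a with AVR3a KI or INF1 alone, show that the plants are behaving.

Pilot the matching pairs and controls on four to six plants by week five. Resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and try final OD600 values of 0.1 and 0.3 per strain, balancing totals with empty vector. Check daily from days two to seven, then fix the dose and scoring day.

Run the full comparison three times with fresh cultures, aiming for at least six plants per combination. Keep each test beside its negative controls, rotate positions, and score blind on a fixed scale.

If a component causes death alone, lower its OD. An NLR that still kills may be activating benthamiana's own NRCs, masking all three responses in the stack. If it is quiet in the knockout, test there, co-delivering a donor NRC that supports a known pair and stays quiet with your constructs without effector.

If a pair stays silent, try OD 0.6 and check expression, as native promoters can be weak. A gene that works alone but fails in the stack points to a cassette problem worth fixing before transformation.

Plant a few tubers of your recipient cultivar now, too. Potato leaf infiltration is your fallback if benthamiana recognises an effector, reacts to an NLR alone or lacks a required partner.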